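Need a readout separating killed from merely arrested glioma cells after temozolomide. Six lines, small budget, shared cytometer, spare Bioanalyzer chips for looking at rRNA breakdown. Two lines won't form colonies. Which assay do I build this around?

Build it around annexin V and DAPI or propidium iodide flow cytometry with counting beads. Arrest gives a plateau in live numbers with little staining, while killing raises the dead fraction and can push counts below baseline.

Count at day 0, 3, 5 and 7, since temozolomide kills late. Try 10 to 300 µM with matched DMSO, keep controls subconfluent, and pool floating cells with gently detached ones. Replate equal numbers of survivors without drug and count a week or two later to test recovery, which needs no colonies.

If cytometer time is tight, Hoechst and propidium iodide imaging is a cheap substitute. Save the Bioanalyzer chips, because rRNA breakdown varies between lines and cannot tell you what fraction died.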